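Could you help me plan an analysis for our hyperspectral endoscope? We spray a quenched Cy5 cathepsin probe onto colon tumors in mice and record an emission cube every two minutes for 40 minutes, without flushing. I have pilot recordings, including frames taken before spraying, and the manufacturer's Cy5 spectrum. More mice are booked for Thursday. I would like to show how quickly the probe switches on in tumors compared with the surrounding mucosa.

Use Thursday to measure two probe spectra through the endoscope. Intact probe glows too, sometimes with a shifted spectrum, and a lone Cy5 reference would score puddles of unreacted spray as activation.

Keep all settings fixed. Record each animal's tissue before spraying, along with any instrument background. Put probe on a patch of skin and image it immediately for the intact reference. Tumor is unsuitable because it can activate probe within a minute. Take the activated reference from tumor at its peak, around 30 minutes. Subtract each site's own autofluorescence from its probe spectrum.

Fit every pixel as a nonnegative sum of activated probe, intact probe, tissue and background, holding those spectra fixed. Sum the activated weight over each region, subtract its pre-spray value, divide by treated area, and plot it against time.

Evidence for the shift is limited to one probe and instrument, so verify it on yours. The peak-normalized spectra should differ more than replicates do, skin should stay low in the activated channel, and an inhibitor should suppress the tumor's rise. If the spectra coincide, use one dye spectrum with baseline subtraction and the inhibitor control.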